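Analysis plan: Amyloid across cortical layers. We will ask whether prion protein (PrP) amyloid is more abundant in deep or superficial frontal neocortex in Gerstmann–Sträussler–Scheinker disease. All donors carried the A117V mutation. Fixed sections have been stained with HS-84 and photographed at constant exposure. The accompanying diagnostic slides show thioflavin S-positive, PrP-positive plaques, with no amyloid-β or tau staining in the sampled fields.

Dye choice would be a concern in F198S cerebellum, where HS-84 can leave true PrP cores dark while lighting a rim that is probably amyloid-β. Our material is A117V neocortex, whose plaques this dye does label, so we will use ordinary HS-84 thresholding. After the routine check against the diagnostic slides, we will apply one threshold to all images and calculate load as 100 × labelled core area / sampled tissue area. Deep and superficial layers will be compared within each donor, with the donor as the unit of analysis.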